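A dye-labelled piece of DNA, twenty base pairs long, should race to the bottom of a detergent gel. Bind it to the protein p53, fix mildly and run the gel cold, and some stays with the protein, even though the fixative reacts poorly with DNA. We don't know what holds it there.

Or take bacteria with a loose sugar capsule. People avoid formaldehyde for fear of spoiling the sites that antibodies bind. Yet fixed cells can stain more strongly than live ones, probably because the capsule is fastened down. The chemistry differs, but each time a useful measurement survives the step that was expected to rule it out.

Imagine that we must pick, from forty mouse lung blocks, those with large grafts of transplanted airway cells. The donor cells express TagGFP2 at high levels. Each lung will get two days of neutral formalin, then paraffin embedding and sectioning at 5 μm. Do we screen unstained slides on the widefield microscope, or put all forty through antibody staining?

Notice that the longer route exists to replace a signal presumed lost, and strong signals are easily written off too soon. Embedding is our threatening step, and fluorescence is our DNA label or antibody site. Unlike the capsule, it is likely to come out dimmer. But a packed cell has brightness to spare, so two days of staining might pick the very same blocks.

Start unstained, because plentiful TagGFP2 or mScarlet can stay visible in paraffin-embedded lung. Dewax, rehydrate, mount with DAPI and compare with ungrafted lung. Not every lab or reporter gives this result, so first check a known graft against an immunostained adjacent section. And before rejecting any dark block, stain its next section too.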